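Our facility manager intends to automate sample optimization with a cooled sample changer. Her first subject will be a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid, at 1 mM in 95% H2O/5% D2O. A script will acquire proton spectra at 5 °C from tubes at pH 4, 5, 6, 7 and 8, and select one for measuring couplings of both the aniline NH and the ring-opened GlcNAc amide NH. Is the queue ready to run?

The queue is missing the tube that matters. At 5 °C, this compound gives its best restraints for the two NH protons at pH 9.4. Stopping at 8 reflects the usual expectation that amides vanish in base, and the script can only choose among the tubes it is offered. She should replace the series with one tube at 9.4 and one at 6.0, the latter to confirm matching nonexchangeable shifts before any restraints are pooled. She should then read the couplings from the pH 9.4 spectrum, acquired without presaturation.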